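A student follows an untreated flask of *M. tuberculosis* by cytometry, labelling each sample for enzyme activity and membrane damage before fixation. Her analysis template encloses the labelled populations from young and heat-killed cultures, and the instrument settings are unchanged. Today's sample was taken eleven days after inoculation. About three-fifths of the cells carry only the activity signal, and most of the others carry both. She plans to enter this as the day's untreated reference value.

**1. When would a reading this low call for troubleshooting?**

It would be suspicious during exponential growth, when calcein violet-AM and Sytox green should give roughly 90–95% calcein-only cells. A Sytox boundary taken from unstained cells can slice through the live population and depress that figure. Neither the waxy envelope nor formaldehyde would be a good excuse, because calcein enters readily and both signals withstand fixation.

**2. Does that concern apply to her sample?**

No, because the flask is eleven days old and her template already accommodates stained live cells. At that age, something near 60% is reasonable, with the balance mostly double-positive and few cells Sytox-only. The timing may differ with strain and medium, which her earlier samples can help her judge.

**3. What should she do with the number?**

She should record it as planned, keep her gates and use it as the reference for samples of the same age. She should label it "calcein-only", since colony counts can stay high as an ageing culture becomes double-positive.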